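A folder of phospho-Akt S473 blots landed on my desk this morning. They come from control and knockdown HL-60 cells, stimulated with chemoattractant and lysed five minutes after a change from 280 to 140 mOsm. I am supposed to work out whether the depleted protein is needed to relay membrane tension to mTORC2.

The 140 mOsm dose stands out, because stimulated HL-60 cells can absorb it without detectably changing tension or losing polarity. These blots may never have tested the relay. I will titrate both lines toward 70 mOsm (three volumes of water, chemoattractant maintained), where tension should rise and polarity fail. After comparing each cell's tether force before and five minutes after dilution, I will request new blots at the gentlest dose that consistently raises it. Findings are mixed across labs, so I will measure the response at 140 too.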